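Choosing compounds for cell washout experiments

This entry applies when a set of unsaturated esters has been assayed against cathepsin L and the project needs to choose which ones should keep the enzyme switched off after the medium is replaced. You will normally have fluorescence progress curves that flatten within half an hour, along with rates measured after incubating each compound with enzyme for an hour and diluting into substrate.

Before dropping any compound whose activity returned, repeat the dilution after a long preincubation. A mild Michael acceptor can silence an enzyme in minutes as a reversible complex, yet need hours to become permanently attached. Progress curves count both states as inhibited, so they cannot tell you how long to wait.

1. Incubate 100 nM enzyme with 500 nM compound for both 1 and 12 hours. This comparison matters most, because slow inactivators can look reversible at 1 hour. Include every analogue, since a shared warhead does not guarantee a shared speed.
2. Age a vehicle control for each duration. Cathepsin L can lose a third or more of its activity overnight, which a fresh control would credit to the compound.
3. Include known reversible and irreversible inhibitors at both times to show what each behaviour looks like.
4. Dilute 100-fold into substrate at about five times Km to discourage rebinding.
5. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where P is product, vᵢ and vₛ are the initial and final rates, and k is the recovery rate constant. Calculate R = vₛ/v(control), because the final rate captures delayed recovery.
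6. Classify by how R changes. Negligible recovery at both times indicates irreversible inhibition on that timescale. A fall towards zero provisionally indicates slow inactivation, while substantial, stable recovery indicates reversibility over the period tested.
7. If R is still falling, add time points. Assuming first-order loss, the slope of ln R against preincubation time estimates the wait.
8. Check low recoveries for upward curvature, and use native mass spectrometry after removing free compound to see whether an adduct survives high collision energy. Tight reversible binders can also recover poorly.

Shortlist both fast and slow inactivators, recording the preincubation time, and plan longer cell exposures for the slow ones. Twelve hours is only a starting point, and both enzyme and compound must survive it.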